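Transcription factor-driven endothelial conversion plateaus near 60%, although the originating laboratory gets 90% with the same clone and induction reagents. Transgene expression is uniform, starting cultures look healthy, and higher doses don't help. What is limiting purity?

My best bet is the state of the cells when the factor comes on, particularly their maintenance medium and density. Uniform expression and no benefit from higher doses suggest that there is enough factor, but some cells cannot respond.

Ask what the originating laboratory grows them in, and match their medium and matrix first. With SOX17 and FGF2, cells kept in albumin-free E8 can convert better than healthy cells from mTeSR1, by enough to explain your gap. The reason is unknown, and it may not hold for other lines or factors. If your media differ, grow cells in theirs for about three passages, then induce beside your usual culture and harvest on the same day.

Crowded cells and colony centers can also resist conversion while looking perfectly healthy. Seed single cells from cultures about 70% confluent, with 10 µM Y-27632 for the first day, at half, one and two times the originating laboratory's density. Match their interval between plating and induction too.

If the protocol includes mesoderm priming, that is the next suspect, because the effective CHIR99021 dose varies with density and handling. Try your current dose and 2 µM either side, and stain for Brachyury at 24 to 48 hours, aiming for nearly all cells positive.

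Another possibility is that conversion works but the remaining cells outgrow the endothelium. Use fresh growth factor, typically 50 ng/mL VEGF, or 25 to 50 ng/mL FGF2 for SOX17, feed daily, and check for differences in basal medium and serum. Replating around day 3 or 4 (day 2 for SOX17) with 10 µM SB431542 can help preserve endothelial identity.

One time course should narrow these down. Count cells and measure CD31 and CD144 on days 2, 4 and 6 of induction, staining a parallel well in place. An early plateau with OCT4-positive or SOX2-positive patches points to starting state or priming. Purity that peaks and falls as negative cells multiply points to overgrowth, while a continuing rise suggests that you are harvesting too early. Include HUVECs harvested the same way, since harsh dissociation can reduce surface staining, especially CD144. Also confirm that their 90% was measured on the same day, with the same gate, and before any enrichment or replating.

If the gap persists, test for mycoplasma and run a fresh vial of their cells beside yours, using their complete media. Meanwhile, CD31 bead enrichment should take a 60% culture above 90%.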